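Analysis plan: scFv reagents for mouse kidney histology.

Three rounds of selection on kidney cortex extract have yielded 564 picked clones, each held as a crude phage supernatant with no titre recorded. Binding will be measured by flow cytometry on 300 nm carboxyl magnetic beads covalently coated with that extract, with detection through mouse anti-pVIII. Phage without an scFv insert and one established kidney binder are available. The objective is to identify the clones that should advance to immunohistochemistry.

All clones will face the same threshold, so background must be as independent of titre as possible. The conventional wash before primary antibody works against this, because it leaves nonspecifically adsorbed phage fully exposed to antibody and can promote clones merely for growing well. We will therefore stain with free phage still present. They are presumed, but not proven, to capture excess antibody.

Bead qualification will come first. Antibodies against known cortex proteins must bind the coated beads.

Next, insert-free phage at 10^8, 10^9 and 10^10/mL will be run in replicate with and without the early wash. We will proceed as below provided that omitting it gives the flatter, less scattered baseline. The established binder will show whether competition dims true signal too much. This check is needed because the approach rests on one system and on background rather than sensitivity. It will be repeated for any increase in primary antibody, added detergent or blocker, or wider titre range.

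For screening, each well will receive 40 µL of beads bearing about 200 ng of protein and 100 µL of supernatant. After a night at 4°C, anti-pVIII will be added at 1 µg/mL with no preceding spin, wash or buffer change. Samples will shake for one hour at room temperature, then be pelleted at 8,000 × g for 10 minutes, adapted to the plates, drained and washed once in PBS. Fluorescent anti-mouse secondary will follow at about 4 µg/mL, and 10,000 events will be acquired.

Each score will equal the clone's geometric mean fluorescence divided by the average value of the insert-free series. Scores of at least two will advance, a threshold chosen for convenience.

Advancing clones will be titred, sequenced and applied to kidney sections. Scores will not be read as affinities, since antigen abundance, yield and display also contribute. We expect some hits to fail and some faint binders to be missed.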